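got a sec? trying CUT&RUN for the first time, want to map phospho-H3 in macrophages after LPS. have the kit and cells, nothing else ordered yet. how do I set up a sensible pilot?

I'd run eight reactions: unstimulated and LPS-treated cells (100 ng/mL, 30 minutes), each with IgG, H3K4me3 and two dilutions of phospho-H3 antibody, say 1:50 and 1:100. H3K4me3 tells you whether your technique works even if the harder phospho mark fails.

Unless you specifically need S10, I'd start with H3S28ph, which has been mapped at LPS-induced macrophage genes by ChIP. Order an antibody validated for CUT&RUN, or at least ChIP, plus ultrapure LPS, EDTA-free phosphatase inhibitors and qPCR primers. Check whether your kit includes control antibodies, spike-in DNA and library reagents, as library prep is usually separate.

- First, stain cells at 0, 15, 30 and 60 minutes to confirm the peak in interphase nuclei. Note how many are dividing, because mitotic cells carry abundant phospho-H3, a particular problem with RAW264.7.
- Use about 500,000 cells per reaction, harvested quickly by gentle scraping in cold PBS. Keep phosphatase inhibitors present from harvest through the antibody incubation and washes.
- Titrate digitonin over roughly 0.01 to 0.05%, choosing the lowest concentration that makes over 95% of cells trypan blue positive.
- Incubate with antibody overnight at 4 °C, follow the kit's digestion conditions, and add equal spike-in to each tube. Use a nutator so beads don't dry in the caps.
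- Aim for 5 to 10 million paired-end reads each. Yields of a few nanograms are normal, so make libraries even if the initial fragment trace looks empty.

Success means sharp H3K4me3 promoter peaks, low IgG, and an LPS-dependent phospho-H3 gain around Tnf, Cxcl2 and Nfkbia. Save a parallel well for Tnf RT-qPCR to confirm stimulation.

If only H3K4me3 works, try a second antibody or light fixation (0.1% formaldehyde for one minute, with crosslink reversal afterwards). If that fails too, crosslinked ChIP is the better established route for this mark. Once you see induction, scale up to three biological replicates.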